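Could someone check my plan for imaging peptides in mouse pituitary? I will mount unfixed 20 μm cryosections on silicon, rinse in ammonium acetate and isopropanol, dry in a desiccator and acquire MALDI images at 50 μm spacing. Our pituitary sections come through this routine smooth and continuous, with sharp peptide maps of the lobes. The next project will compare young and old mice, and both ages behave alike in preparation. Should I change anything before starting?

Your routine is suitable as it stands. The case that calls for a change is tissue that breaks up as it dries. Rinsed, unfixed planarian sections do this, cracking both in a desiccator and under nitrogen. For those, supercritical CO₂ drying from isopropanol keeps cracking down, going by appearance rather than any count.

Your thickness, substrate and rinse resemble that preparation, but you say that your sections stay continuous and give sharp maps at both ages. Those are the two things a drying method has to deliver. There is no damage for a supercritical dryer to prevent, and its benefit in planarians doesn't show that it would improve pituitary images. You would be adding solvent exposure and handling to a preparation that already works.

Process young and old samples together, keep rinse and drying times the same for both, and take your normal optical image before applying matrix so that you can outline the lobes. Carry on with the desiccator.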